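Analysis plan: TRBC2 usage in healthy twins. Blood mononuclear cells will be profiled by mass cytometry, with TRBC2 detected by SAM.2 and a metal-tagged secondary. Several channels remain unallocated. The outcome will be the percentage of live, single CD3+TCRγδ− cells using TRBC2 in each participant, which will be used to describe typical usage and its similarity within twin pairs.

The conventional analysis would count events above a background threshold, but background controls cannot show how many true positives lie below it. In fluorescence cytometry, indirect SAM.2 staining yields lower counts than JX1.1. Support for this is limited, laboratories differ, and it may not carry over to metal detection, so we will test both clones on our instrument.

One free channel will go to JOVI.1 for TRBC1. We will verify that the panel does not reduce its signal and that the secondary binds only the anti-TRBC2 primary.

Each pairing will be assessed on several healthy donors. Passing requires two distinct clusters with few double-negative or double-positive events, however reasonable the ratio appears. Abundant double negatives with well-resolved TRBC1 will be treated as suspected missed TRBC2+ cells.

The outcome will be 100 × TRBC2+ events / all αβ T events. We will not normalize to single positives, which leaves bias.

If no pairing passes, we will report the TRBC1-negative fraction as inferred, only for healthy participants with two clean TRBC1 peaks. Otherwise, all twins will be measured with the best-separating pair.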